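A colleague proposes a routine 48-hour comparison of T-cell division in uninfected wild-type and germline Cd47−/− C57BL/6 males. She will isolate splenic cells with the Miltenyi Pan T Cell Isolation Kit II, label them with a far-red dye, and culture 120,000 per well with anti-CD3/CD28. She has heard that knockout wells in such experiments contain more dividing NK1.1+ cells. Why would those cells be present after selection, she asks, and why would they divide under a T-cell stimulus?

A dye profile from negatively selected cells is built from everything the antibodies failed to remove. This cocktail captures NK cells by CD49b, CD11b and B220. Immature NK-lineage cells lack those markers and remain, in larger numbers from knockouts. NK1.1+ cells then divide within two days, more in knockout cultures, and join the dye-low population.

Why they divide is less settled. IL-2 from the T cells may drive them, and some could be NKT cells responding to anti-CD3 itself. The knockout excess probably reflects the cells' own greater responsiveness, since purified knockout NK-lineage cells outgrow wild-type ones in IL-2 or IL-15. However, the mixed cultures do not start alike, so their composition or cytokines from knockout T cells could play a part.

Her plan needs the same revisions whichever explanation holds.

1. She should sample each preparation before labeling and keep whole spleen for placing the NK gate.
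2. After Fc blocking, she should stain for viability, CD3, CD4, CD8, NK1.1 and CD122. DX5 would overlook the escaping cells.
3. She should express CD3+ cells, CD3−CD4−CD8− cells and the NK1.1+ portion of each as fractions of live singlets.
4. Each well should receive 120,000 live cells divided by the CD3+ fraction, giving both genotypes the same number of T cells.
5. At 48 hours she should restain and quantify dilution in NK1.1-negative CD4+ and CD8+ cells, as activation reduces surface CD3.

This suffices when contaminants are sparse and balanced, but it leaves any influence they exert on T cells. Considerable or unequal carryover calls for comparing the kit product with further-purified cells at the same T-cell input, and crediting T cells only with what persists. Sorting for CD4 and CD8 is the first thing to try, since anti-NK1.1 depletion also loses NKT cells and misses NK1.1-negative precursors.

She should go ahead with both stains added, corrected plating, and a T-cell-gated result.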